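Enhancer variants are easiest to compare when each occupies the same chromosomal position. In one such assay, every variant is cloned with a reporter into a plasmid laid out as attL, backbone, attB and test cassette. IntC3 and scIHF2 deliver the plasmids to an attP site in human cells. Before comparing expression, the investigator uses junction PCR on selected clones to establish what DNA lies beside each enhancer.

The starting model should be a complete plasmid inserted through attL. Although attB is the natural partner of attP, IntC3 preferentially takes attL when both are present, without prior backbone excision. The insert consequently reads attP, backbone, attB, test cassette, attL, leaving bacterial DNA beside the cassette. Assays confined to attB junctions overlook these clones. Amplify and sequence the pad-to-backbone and cassette-to-pad joins, while also testing for attB entry and backbone-free insertion. Knowledge of this preference is limited, and those parallel tests show whether it holds at the chosen locus.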